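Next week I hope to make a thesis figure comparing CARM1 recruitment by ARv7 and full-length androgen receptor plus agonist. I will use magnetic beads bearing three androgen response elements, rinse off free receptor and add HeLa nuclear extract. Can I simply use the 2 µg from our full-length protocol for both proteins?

That amount is reasonable for full-length receptor, but it could make ARv7 look falsely weak. Expect ARv7 to work best near one eighth of that mass. At around four times its optimum, CARM1 recovery drops despite the rinse. Center one titration on 0.25 µg of ARv7 and another on 2 µg of full-length receptor, including fourfold lower, fourfold higher and no-receptor samples, and complete the whole pulldown for each. Unequal loading is serviceable, though not demonstrably more accurate than matching. Make your figure with the amount of each that recovers CARM1 best.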